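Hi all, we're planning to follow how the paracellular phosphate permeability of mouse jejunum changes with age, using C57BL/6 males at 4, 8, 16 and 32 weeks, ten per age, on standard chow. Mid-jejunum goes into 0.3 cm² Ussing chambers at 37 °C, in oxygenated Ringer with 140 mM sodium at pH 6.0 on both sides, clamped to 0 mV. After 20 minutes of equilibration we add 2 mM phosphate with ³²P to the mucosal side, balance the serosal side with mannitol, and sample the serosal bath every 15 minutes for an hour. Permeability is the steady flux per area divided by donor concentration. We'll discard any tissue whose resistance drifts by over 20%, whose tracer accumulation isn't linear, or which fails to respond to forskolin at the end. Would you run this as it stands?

The electrical and sampling arrangements are sound. Clamping to 0 mV removes the electrical driving force, equal pH avoids a proton gradient, and mannitol limits osmotic flow. Transfer across 0.3 cm² should be too small to deplete the donor or cause appreciable backflux. Mouse jejunum deteriorates in chambers, but 80 minutes is reasonable, and the exclusion criteria should catch failing tissue.

None of those criteria identifies the route taken by phosphate. Flux divided by concentration is paracellular permeability only if transport through cells is negligible, and a healthy tissue with active uptake would also show stable resistance, linear accumulation and a forskolin response. With 140 mM sodium, NaPi-IIb and the PiT carriers retain their driving force. The clamp does not abolish the apical membrane potential, and pH 6.0 cannot be relied on to silence them.

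In the design's favour, 2 mM is well above typical half-saturation values for these carriers, which increases the passive share, and adult mice express NaPi-IIb mainly in the ileum. However, a saturated carrier still contributes its maximum flux, and intestinal NaPi-IIb expression is generally higher around weaning. The cellular share could therefore be small at 32 weeks yet substantial at four. A decline in carrier activity would then read as junctions tightening with age. This is only a risk, but it lies along the very variable being studied.

Removing sodium would test it, but would also alter conductance and possibly the junctions. Reversing the flux is cleaner, since passive movement at 0 mV should be equal in both directions, whereas sodium-coupled absorption favours one.

The protocol should not run unchanged, and it is fairly certain that it cannot by itself support the word paracellular. Add an adjacent segment with phosphate, tracer and mannitol reversed, starting with the first four-week and adult mice. If the two directions agree closely, continue as planned. If absorption exceeds the reverse flux, use the serosal-to-mucosal measurement to estimate paracellular permeability at every age.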